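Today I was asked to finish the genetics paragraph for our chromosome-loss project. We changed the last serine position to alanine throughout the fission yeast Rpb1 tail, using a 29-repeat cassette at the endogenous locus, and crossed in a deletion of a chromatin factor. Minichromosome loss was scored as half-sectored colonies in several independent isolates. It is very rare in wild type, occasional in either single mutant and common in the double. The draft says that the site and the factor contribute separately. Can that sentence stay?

First I should make sure that I am dealing with only two mutations. Tail substitutions are often made on a reduced number of repeats, and that reduction can make members of one pathway look strongly synergistic even when it does nothing visible alone. In that case I would need the double rebuilt at native length. Our cassette has 29 repeats, which is the native number for fission yeast Rpb1, so I can read the cross in the ordinary way.

Background is negligible. I will take the single-mutant loss frequencies, a and b, and calculate a + b − ab as the independent expectation. Simple epistasis would put the double near the larger of a and b. Then I will estimate how far the double exceeds independence, with an interval that treats isolates as the replicates.

If the excess is clear, the sentence stays, worded as support for separate contributions. I will stop short of claiming proof, since two partial defects in one pathway can also reinforce each other. No new tail constructs are needed.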